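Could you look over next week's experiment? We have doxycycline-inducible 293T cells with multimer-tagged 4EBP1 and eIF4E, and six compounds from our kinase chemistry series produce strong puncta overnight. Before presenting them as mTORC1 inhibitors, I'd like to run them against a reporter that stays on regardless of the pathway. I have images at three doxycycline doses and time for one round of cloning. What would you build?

Most people would reach for T37A/T46A/S65A/T70A, but mTORC1 inhibition still increases its puncta, even at low expression, so genuine inhibitors could look like artifacts.

Instead, mutate those four and all other 4EBP1 serines and threonines to alanine. Compare both mutants in vehicle and 50 nM Torin1 for approximately 12 hours, matching brightness. Your 293T cells may need stronger treatment, so calibrate on wild type. Outcomes differ among labs, making this check essential. Require uniformly high puncta from your control, retain compounds that boost the four-site mutant, and confirm them with phospho-S6K and phospho-4EBP1 blots.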